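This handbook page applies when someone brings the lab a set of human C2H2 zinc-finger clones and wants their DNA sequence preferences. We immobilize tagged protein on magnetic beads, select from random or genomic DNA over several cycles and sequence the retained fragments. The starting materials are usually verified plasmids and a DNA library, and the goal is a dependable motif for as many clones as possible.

1. **Make the protein in wheat germ extract.** This choice appears to matter most. Plan on approximately half the clones working, whereas human lysate delivers nearer a sixth and E. coli-based translation a tenth. To verify these loose estimates here, compare matched constructs within one batch.
2. **Use an SP6 vector with N-terminal eGFP.** The tag permits capture. Budget 5 µL of coupled reaction per selection per cycle.
3. **Check fluorescence or blots only for failed expression.** Neither predicts which expressed proteins will enrich DNA.
4. **Capture for one hour at room temperature.** Use 1 µL of protein G slurry loaded with anti-GFP and blocked with BSA for 15 minutes. Wash to remove extract and template.
5. **Bind DNA for one hour, then wash extensively.** Use mild buffer at pH 7 with about 140 mM KCl and zinc, which the fingers need to stay folded.
6. **Finish each amplification with one extra cycle.** Supply fresh primers and nucleotides, then apply mung bean nuclease to limit single-stranded artifacts.
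7. **Confirm motifs, and retry failures in lysate.** Some proteins may require mammalian partners or modifications.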